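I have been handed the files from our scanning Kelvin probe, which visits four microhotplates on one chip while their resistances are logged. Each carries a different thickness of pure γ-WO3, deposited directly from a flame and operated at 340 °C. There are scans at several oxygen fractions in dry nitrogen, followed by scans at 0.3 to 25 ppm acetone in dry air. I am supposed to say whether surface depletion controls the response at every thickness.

These readings arise from overlapping causes. Resistance follows barriers between grains, while the tip senses Δφ = qΔVs + Δχ + Δ(Ec − EF), the sum of band-bending, affinity and bulk changes. Scanning does nothing to separate those terms.

I would ordinarily treat the oxygen scans as pure band bending. With undoped, flame-made γ-WO3, however, the curve of resistance against φ can double back. Molecular oxygen might be adding dipoles that the resistance barely registers. That explanation is unproven and the evidence is slim, so I need to examine each hotplate.

I will require R and φ to climb with oxygen, recover on the way down, and give a straight ln R–φ plot. Wherever that fails, I will show the points without a line. Forcing four calibrations could manufacture a thickness trend.

The acetone scans hold oxygen fixed and could be log-linear regardless. For each hotplate, I will regress ln(R/R_air) on Δφ and take m = 1/(slope × kT), with kT about 53 meV. Those are the values to compare. Near one, I can say "consistent with depletion control," although a proportional dipole shift could be hiding inside.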